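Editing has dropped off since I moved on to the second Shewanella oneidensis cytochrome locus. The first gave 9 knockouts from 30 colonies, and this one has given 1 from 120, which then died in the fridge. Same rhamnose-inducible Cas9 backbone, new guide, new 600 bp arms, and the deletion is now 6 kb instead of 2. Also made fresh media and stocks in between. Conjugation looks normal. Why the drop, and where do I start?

My best bet is a weaker guide, with the larger deletion adding to the problem. Start by plating old and new constructs with and without rhamnose on your new media, then compare killing and editing.

- If only the old construct kills, suspect the new guide or a damaged Cas9. Sequence the plasmid and try two more guides, preferably near an arm.
- If both kill but the new survivors are wild type, repair is probably limiting. Extend the arms to 1 kb and allow an extra passage before induction.
- If the old construct has also stopped working, remake the rhamnose and media. Normal conjugation doesn't test induction.
- If deletions appear only in tiny or late colonies, the mutant may be sick. Check what else the 6 kb removes, particularly cytochrome maturation or aerobic respiration genes.

One death in the fridge is weak evidence for a fitness defect, since Shewanella keeps poorly at 4°C. Try scraping that patch into LB without antibiotic at 30°C, as you may yet rescue it. Next time, pick small colonies too and freeze positives in glycerol straight away.

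If new guides and longer arms both fail, use sacB allelic exchange or remove the region in two steps.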